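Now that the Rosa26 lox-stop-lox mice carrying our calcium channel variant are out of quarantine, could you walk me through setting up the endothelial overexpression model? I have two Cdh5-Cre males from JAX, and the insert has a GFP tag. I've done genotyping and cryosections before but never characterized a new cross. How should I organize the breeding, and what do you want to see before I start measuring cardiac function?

Cross each Cre male to two Rosa26 females. Heterozygous parents give one quarter double positives, while homozygous females give half. Keep Cre paternal to limit germline recombination, and genotype for Cre, the insert and the deleted stop. Use insert-only littermates as controls, plus some Cre-only mice. Check ratios at weaning, since embryonic channel expression could be lethal. If double positives are missing, switch to Cdh5-CreERT2 with adult induction.

Before functional work, I'd want evidence of expression, specificity and channel activity in three or four mice per genotype, covering both sires. Fix tissues in 4% PFA for two to four hours, cryoprotect, and stain with anti-GFP and CD31 or ERG, since cardiac autofluorescence can hide native GFP. Count the fraction of endothelium labeled.

Look for nonendothelial GFP in myocardium, brain, and sensory and autonomic ganglia, because a calcium channel in excitable cells could itself change cardiac function. If your males are JAX 033055, expect recombination in most dorsal root and nodose sensory neurons, some of which supply the heart. Other Cdh5 lines may differ. Count GFP-positive neurons in both ganglia using NeuN, even if the stellate is negative. Run blood by flow too, as constitutive Cdh5-Cre commonly labels blood lineages. Substantial expression elsewhere would also favor the inducible driver, checked the same way.

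Finally, confirm altered calcium entry in isolated endothelial cells. Then start blinded echocardiography at 10 to 12 weeks, recording blood pressure, ECG and heart weight in the same cohort.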